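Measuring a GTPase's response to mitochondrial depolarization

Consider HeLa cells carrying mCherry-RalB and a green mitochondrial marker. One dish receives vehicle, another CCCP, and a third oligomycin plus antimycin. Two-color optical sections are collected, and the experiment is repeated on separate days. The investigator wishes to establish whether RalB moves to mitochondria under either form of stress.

Such images record protein carried on membranes, which may surround a mitochondrion or settle alongside it. Signal alongside contributes little to overlap or within-mask brightness, and can turn a gain into an apparent decline when the surroundings serve as the denominator.

Inspect intensity profiles for each treatment. Where peaks separate, score all conditions by proximity. Threshold both channels and, in sliding windows sized beforehand on pilot controls, count mitochondrial (m), protein (p) and either-mask (u) pixels. Average min(m/p, p/m) × (m + p)/(2u) over windows containing both. Validation of this index is limited, so confirm it with puncta-to-mitochondrion distances.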